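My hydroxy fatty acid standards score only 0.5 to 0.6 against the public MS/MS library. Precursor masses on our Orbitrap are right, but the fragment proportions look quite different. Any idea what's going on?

Most likely the library spectra were recorded under different collision conditions, and your standards are fine. Hydroxy fatty acids shift quickly with energy between intact precursor, water and CO2 losses, and cleavage beside the hydroxyl group. Many public spectra come from QTOFs, triple quads or ion traps, and an Orbitrap's normalised collision energy isn't equivalent to the same number in eV. The right fragments in different proportions can easily score 0.5 to 0.6.

Start with a mirror plot for two or three standards, checking that the entry is experimental, since predicted intensities are unreliable, and has the same adduct and polarity. Then acquire those standards at separate NCEs from 10 to 60 in steps of 10. If the score climbs towards a maximum, energy explains the mismatch. Ion trap CID entries may never match HCD well, so use HCD entries where available.

If the diagnostic fragments agree but the score stays low, look at the scoring. A large surviving precursor can dominate a cosine score, so exclude it, use square root intensities, drop peaks below about 1% and compare only the shared mass range. Nominal mass entries also need a fragment tolerance of around 0.5 Da.

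Extra peaks in your spectra would instead suggest co-isolated background or an isomer from a mixed standard. Inject the compound alone, narrow the isolation window to about 1 m/z and compare with a blank. If proportions jump from scan to scan, you have too few ions, so inject more and average across the peak.

If scores remain modest, build a small library from your standards at your working settings and use the public one to suggest candidates. Base identifications on retention time and the position-specific fragments, such as m/z 115 for 5-HETE, 179 for 12-HETE and 219 for 15-HETE in negative mode. Choose your energy to favour these, because shared water and CO2 losses can give even the wrong isomer a high score.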